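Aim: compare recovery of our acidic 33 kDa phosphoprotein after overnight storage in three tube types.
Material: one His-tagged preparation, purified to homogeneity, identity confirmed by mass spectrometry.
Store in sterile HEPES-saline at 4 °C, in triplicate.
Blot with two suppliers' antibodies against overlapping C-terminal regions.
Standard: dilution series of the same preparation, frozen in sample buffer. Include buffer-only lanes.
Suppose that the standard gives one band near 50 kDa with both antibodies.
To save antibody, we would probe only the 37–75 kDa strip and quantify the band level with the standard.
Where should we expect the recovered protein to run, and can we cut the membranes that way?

Reading molecular mass from a gel assumes that a protein binds SDS and migrates like the marker proteins, which have fairly ordinary compositions. An acidic, phosphorylated chain often binds less SDS and runs more slowly, and a His tag adds a little mass. An apparent size of 50 kDa is therefore credible for this 33 kDa protein, and the calculated mass is a poorer guide to its position than the standard.

Two antibodies against overlapping regions are not fully independent evidence of identity, since they could share a cross-reaction. That would be a real concern in a lysate. This material is homogeneous and identified by mass spectrometry, however, so there is no plausible second protein to supply the only band. The buffer-only lanes cover signal arising from the reagents.

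The standard predicts the position of the samples provided that overnight storage leaves the molecule unchanged. Both come from one preparation, so they begin with the same tag and phosphorylation. Dephosphorylation could alter mobility, but a pure protein in sterile HEPES-saline has no evident source of phosphatase, and ordinary phosphoester bonds are stable overnight at 4 °C near neutral pH. Substantial proteolysis is unlikely for the same reasons of purity, sterility and cold. Any reversible association during storage should be undone by denaturation in sample buffer.

Cutting the membrane would hide small fragments or aggregates that resist SDS, which would matter if the aim were to explain every route of loss. The aim is to compare recovery, and material missing from the intact band is properly counted as lost. The likeliest difference between tubes is adsorption to their walls, which changes band intensity without changing position. The dilution series is suited to measuring that, and the strip leaves room on both sides of 50 kDa for cutting error or a modest shift.

The recovered protein should run near 50 kDa, level with the standard. The membranes can be cut to the 37–75 kDa strip and that band quantified as planned.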